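Tetramers are built to count T cells that recognise one antigen, by sticking to their receptors. In tumours, though, they can miss cells that still make cytokine, probably because those impaired cells offer too little for the probe to grip.

Embryologists count muscle progenitors with an antibody to PAX7. Certain mutant mouse fetuses seem to have none, yet improved staining uncovers a small population, probably carrying less PAX7 apiece. Both counts depend on a badge that the circumstances can make unreadable.

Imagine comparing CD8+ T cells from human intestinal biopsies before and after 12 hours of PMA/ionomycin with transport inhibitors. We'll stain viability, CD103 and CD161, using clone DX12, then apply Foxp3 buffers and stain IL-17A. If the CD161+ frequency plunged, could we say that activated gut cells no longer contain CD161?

We would be trusting a negative stain in altered cells, exactly where detection tends to fail. Activation is our tumour or mutation, and surface CD161 our badge. We risk declaring the protein gone when it is merely out of reach.

Unlike PAX7, which is probably scarce, CD161 apparently gets internalized under this stimulus, and DX12 can detect at least some of it after fixation and permeabilization. Recovery in biopsy cells needs checking. So split your resting and stimulated samples, and in half of each, add DX12 with anti-IL-17A after permeabilization and Fc blocking, for 30 minutes at 4°C. If stimulated cells regain signal while resting cells barely change, use that order for the study.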